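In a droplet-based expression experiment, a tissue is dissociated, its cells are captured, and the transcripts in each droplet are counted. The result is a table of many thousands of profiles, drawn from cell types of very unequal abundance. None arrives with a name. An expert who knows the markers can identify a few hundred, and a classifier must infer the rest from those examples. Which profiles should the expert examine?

Filter out doublets, then repeatedly label the profiles whose predicted type is least certain. The reasoning starts from how the profiles arise.

Cells enter droplets roughly in proportion to their abundance in the suspension. A type with frequency f therefore receives about nf of n random labels, so most labels go to common types. A classifier soon recognizes their typical members, and further examples add little.

A profile that it cannot place has its probability spread across several types. The entropy, H = −Σ p log₂ p, measures this spread. It is zero for a certain call and one bit for an even split between two types.

A droplet holding two different cells can also split the probabilities. Entropy alone cannot distinguish that mixture from an informative single cell, so doublets need their own filter.

Why not simply select near the 75th percentile? Random sampling puts a quarter of its labels in the top quartile and spreads the rest widely. A narrow band at that quartile's lower edge has neither the tail nor the spread. This explanation is plausible but untested. The practical ordering is firmer: on cleaned data, expect the highest entropies to beat random sampling and the band to lose to it.

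These considerations give the procedure.

1. Remove doublets and compute about 20 principal components.
2. Since a classifier can predict only types it has seen, rotate through the expected types, labeling the remaining cell with the highest mean marker expression for each, until about 20 are labeled.
3. Fit a random forest on the components.
4. Label the ten unlabeled cells with the largest H, rejecting suspicious profiles one by one.
5. Refit and repeat to the budget, watching for absent types, which may be confidently mistaken for similar ones.

The argument does not give the size of the gain or settle cases with heavy contamination or unreliable labels. With reference annotations, compare held-out balanced accuracy against random selection at matched budgets over about ten splits, including any softer cutoff you are considering.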